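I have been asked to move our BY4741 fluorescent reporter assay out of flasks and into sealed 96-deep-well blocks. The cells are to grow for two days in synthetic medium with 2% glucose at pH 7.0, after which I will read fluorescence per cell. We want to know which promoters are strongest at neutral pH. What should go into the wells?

Our ordinary ammonium sulfate medium won't do, since yeast takes it to about pH 3.5. Buffering hard costs growth, with even 35 mM citrate-phosphate causing a long lag at pH 7. I'll use 2.5 g/L each of ammonium sulfate and urea, with 16.5 mM Na₂HPO₄ and 1.8 mM citric acid, filter-sterilized. That gives normal growth and, in flasks, loses at most about half a unit. Sealed wells need checking, so my first block will compare it with ordinary medium for lag, growth rate and supernatant pH at 0, 24 and 48 hours.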